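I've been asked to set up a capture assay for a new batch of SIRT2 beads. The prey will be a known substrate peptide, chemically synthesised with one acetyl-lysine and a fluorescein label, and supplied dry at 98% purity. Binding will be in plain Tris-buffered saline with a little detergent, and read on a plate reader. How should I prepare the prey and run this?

With a deacylase on the beads, I need to know whether the prey will still carry its mark when they meet. Prey taken from cells can bind badly, probably because sirtuins there have already turned it into a loosely held product.

For that to happen, it must spend time with a working deacylase. My peptide comes from a synthesiser and never sees a cell or an extract. The only enzyme it will encounter is the bait, which can't deacetylate it in a buffer lacking NAD⁺.

An ordinary binding assay will do, then. I'll dissolve the peptide, dilute it into binding buffer and incubate it cold, away from light, with SIRT2 or tag-only beads. After pelleting them, I'll measure how much fluorescence each has removed from solution.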